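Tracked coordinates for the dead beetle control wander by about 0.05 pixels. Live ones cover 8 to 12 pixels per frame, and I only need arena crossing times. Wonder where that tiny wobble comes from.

It's almost certainly ordinary image noise. Pixel brightness fluctuates slightly from frame to frame because of photon and sensor noise, and the tracker uses those values to estimate position to a fraction of a pixel, so even a perfectly still beetle appears to wander. Video compression, light flicker or slight vibration may add a little.

At 0.05 pixels against 8 to 12 per frame, the wobble is about half a percent of one step. It could occasionally tip a line crossing into the adjacent frame, but no more. The control has passed, so you can note the value as your noise floor and get on with the crossing times.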